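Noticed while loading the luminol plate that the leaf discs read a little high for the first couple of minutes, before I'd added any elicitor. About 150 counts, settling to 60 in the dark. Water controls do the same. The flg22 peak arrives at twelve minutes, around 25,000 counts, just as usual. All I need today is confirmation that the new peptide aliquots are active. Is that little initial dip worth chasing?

No, it isn't worth chasing, and your new aliquots are active. A peak of about 25,000 counts at twelve minutes is your usual flg22 response, and it stands roughly 400 times above the settled baseline. The extra 90 counts at the start amount to less than 0.4% of that peak.

The early signal is most likely afterglow from room light. Chloroplasts emit weak delayed luminescence for a few minutes after going into the dark, and white plates can glow briefly as well. Handling the discs may add a little. It appears before any elicitor and in the water controls too, so it has nothing to do with the peptide.

To finish up today:

1. Let the run reach its usual end, typically 40 to 60 minutes, so you have a complete curve for reference.
2. If you subtract a baseline, use the settled readings of about 60 counts or the matching water wells, leaving out the first couple of minutes.
3. Record the peptide lot, concentration, peak height and peak time, and mark the batch as passed.
4. Keep the aliquots at −20 °C or below and make working dilutions fresh, preferably in low binding tubes, because dilute flg22 sticks to plastic.

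If you'd like a flatter start on future traces, leave the loaded plate in the dark reader for about five minutes before taking the baseline, then add the elicitor by injector or in dim light. Add it promptly across the plate, since the burst begins within a few minutes.

A standard dose such as 100 nM is close to saturating, so today's run confirms activity without measuring exact potency. That only matters if you later work at low doses, when you could compare old and new stocks at 1, 10 and 100 nM. For routine assays, go ahead and use them.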